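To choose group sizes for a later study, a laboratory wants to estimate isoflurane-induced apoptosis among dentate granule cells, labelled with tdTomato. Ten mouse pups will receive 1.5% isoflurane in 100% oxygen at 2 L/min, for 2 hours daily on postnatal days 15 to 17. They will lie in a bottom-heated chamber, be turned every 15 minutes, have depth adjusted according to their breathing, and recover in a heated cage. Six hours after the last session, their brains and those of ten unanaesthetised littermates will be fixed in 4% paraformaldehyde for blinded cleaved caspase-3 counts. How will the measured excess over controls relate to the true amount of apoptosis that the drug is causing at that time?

Anaesthetised pups could breathe poorly enough for oxygen shortage to kill neurons. That would require severe or sustained hypoxia or poor perfusion, which is unlikely in warmed, two-week-old animals breathing oxygen for two hours with depth adjusted to respiration. Some carbon dioxide retention is likely, but should kill few cells.

The oxygen is itself an exposure that controls lack, as are the dry gas flow, turning and separation from the mother. However, vulnerability to hyperoxia is greatest in roughly the first postnatal week, and these older pups tolerate short separations well. Heating and turning limit chilling and local overheating. Together these should add little beside the drug's effect on immature granule cells.

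Dying cells could also lose tdTomato and escape counting. Caspase-3 cleavage generally precedes membrane failure, and paraformaldehyde preserves both signals adequately, so losses should mainly involve late debris. A far-red secondary antibody keeps the signals separate.

The measured excess should therefore approximate the drug-induced apoptosis under way at that time, with littermates subtracting normal developmental death. It is a reasonable basis for sizing a study with the same sampling time, although it is not a cumulative total, since cells killed by earlier sessions will largely have been cleared.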